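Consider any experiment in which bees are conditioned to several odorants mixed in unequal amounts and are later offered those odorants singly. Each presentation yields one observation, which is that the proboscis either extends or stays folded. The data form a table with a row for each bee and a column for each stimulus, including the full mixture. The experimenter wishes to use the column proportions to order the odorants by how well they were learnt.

As a simple model, let an odorant have memory strength m and perceived intensity g(c), which increases with concentration c. Write the probability of extension as p = F(m × g(c)), where F rises and then flattens.

When g(c) is large, both small and large values of m reach the plateau. Unequal memories then give similar proportions, and equalising c at a high value changes little. Reducing c moves weak memories off the plateau first, exposing the difference. Reducing it too far abolishes every response.

It follows that all odorants need testing at one shared low concentration. Start at c = (weakest training concentration)/10, which means 1:1000 after training at 1:10 and 1:100, and work upwards. The model does not supply that factor, and its empirical basis is thin. Pilot it, lowering c if all odorants match the mixture and raising it if all fail.

Because a small g also lowers p, confirm that other bees can learn and discriminate each odorant at that dilution. Finally, observations are paired within bees, so accompany the proportions with Cochran's Q and k McNemar comparisons against the mixture at 0.05/k.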